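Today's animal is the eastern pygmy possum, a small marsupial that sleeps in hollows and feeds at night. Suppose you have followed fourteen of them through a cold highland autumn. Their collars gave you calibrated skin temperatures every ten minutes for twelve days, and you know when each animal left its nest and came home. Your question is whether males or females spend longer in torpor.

Rush this, and your coldest possum could come out as the one that hardly uses torpor. Why? You would probably call its temperature just before leaving normal. But suppose the skin reads only 23 degrees then. Subtract three, and a whole afternoon at 21 counts as normal. And the most common reading? In an animal that stays cold for days, that is a torpid reading too. If one sex does this more, your comparison is biased.

So we look for warmth wherever it turns up. First, put all of one animal's valid readings together, all twelve days, since any single day might be cold throughout.

Second, find the 80th percentile and go down three degrees Celsius. Thirty-six gives you a cutoff of thirty-three.

Third, and spend your time here, draw both values across that animal's trace. Does the percentile run through properly warm readings? It can only do so if they make up more than about a fifth of the total. If the cutoff sits in the twenties, or long cold spells escape it, it has failed. Compare the cutoffs between sexes too.

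Fourth, call it a bout whenever two or more readings in a row fall underneath.

Fifth, add up bout minutes from the last homecoming to the next departure. If the possum never goes out, count midnight to midnight. Discard days missing more than sixty minutes, and write down each day's lowest temperature, which needs no cutoff.

Finally, challenge your answer. Keep the failed animals, reporting their durations as lower bounds, then repeat without them. Try a higher percentile and other margins. Ask whether the lowest temperatures tell the same story.

These numbers are practical choices from bat work, and neither they nor the safeguards have been validated. No percentile finds warmth that was never recorded. Skin can also be several degrees from core, so a firmer threshold takes simultaneous core or metabolic measurements.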